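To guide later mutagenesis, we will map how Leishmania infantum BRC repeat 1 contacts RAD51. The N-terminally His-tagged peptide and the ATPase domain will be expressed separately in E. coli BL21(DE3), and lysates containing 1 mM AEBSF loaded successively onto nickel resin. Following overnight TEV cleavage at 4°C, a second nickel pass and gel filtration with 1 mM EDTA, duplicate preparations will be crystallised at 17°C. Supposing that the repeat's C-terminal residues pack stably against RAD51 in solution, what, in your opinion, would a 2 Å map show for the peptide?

I am using a crystal to stand in for the intact complex in solution, so I should ask what else could differ between them. One possibility is the peptide's length. It is expressed without its partner, and an N-terminal tag would capture C-terminally clipped molecules along with intact ones. Missing residues would look just like disordered ones, and duplicate preparations would not cancel the error, because both meet the same proteases.

How much clipping would that take? Most of the crystallised peptide would have to be truncated, since a loss of roughly 10 to 20% would only weaken the density slightly at 2 Å. BL21(DE3) is deficient in Lon and OmpT, AEBSF inhibits serine proteases in the lysate, and the long cleavage step takes place in the cold after most contaminants have been washed away. EDTA later suppresses remaining metalloproteases. Moreover, a tail that packs stably against RAD51 should be protected once the complex forms on the resin. Some earlier trimming is possible, but I see no particular reason to expect near-complete loss.

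The other difference is the crystal environment, where a lattice neighbour or the precipitant might displace the tail. That is mainly a concern for weak, transient contacts. A stably packed segment is much more likely to be carried into the lattice as it is.

I therefore expect continuous, interpretable density for the bound repeat, running from the FxxA-type motif in its RAD51 pockets through the C-terminal contact residues. Buried side chains should be clear enough to choose mutations, although tag remnants and a residue or two at the free ends may be invisible. If the C-terminal segment were unexpectedly absent, I would check the peptide's intact mass before calling it disordered, but under your supposition the map should show it bound.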